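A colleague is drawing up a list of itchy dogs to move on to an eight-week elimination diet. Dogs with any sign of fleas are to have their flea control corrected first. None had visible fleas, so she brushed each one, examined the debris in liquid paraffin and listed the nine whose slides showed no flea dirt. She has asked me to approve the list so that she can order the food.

Add a wet-paper test before assigning diets. Slides readily miss a stray fragment whose blood would make an obvious halo on paper, so some of these dogs could spend eight weeks dieting for a flea problem. Collect fresh brushings without bloody crusts and split them dry. Put half on white blotting paper with three drops of water, leave ten minutes to dry, then tap clear and read for reddish halos. Check the other half in paraffin. Either positive sends a dog to flea control first, although two negatives cannot exclude fleas.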